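An enzymologist would naturally suppose that extra iron can only help an iron-dependent enzyme. But if the enzyme makes a ring containing two joined oxygens, the supplement can yield a rearranged product of identical mass, probably because free iron attacks that bond. The mass check passes, although the molecule is wrong.

A synthetic chemist can be equally reassured by proton NMR after removing a protecting group with hydrochloric acid. On some very electron-rich rings, chlorine has partly replaced bromine, while the splitting pattern stays the same. Both preparations create impostors that survive routine inspection.

**Exercise**

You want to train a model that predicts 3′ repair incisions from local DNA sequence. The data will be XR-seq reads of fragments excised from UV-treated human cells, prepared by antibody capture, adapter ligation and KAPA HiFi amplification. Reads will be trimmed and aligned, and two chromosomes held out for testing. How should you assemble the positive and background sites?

**Solution**

Amplification corresponds to the iron or acid, and perfect alignment is the reassuring inspection. KAPA HiFi can amplify fragments with no 3′ adapter, probably when the primer anneals to insert bases resembling the adapter's start. Trimming removes them, so the end shifts toward the lesion and those bases appear downstream. The model would learn the adapter as a nuclease preference, and the held-out chromosomes would agree.

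The chemists change their reagents, but here the suspects can be removed afterwards. Retrieve three reference bases past every 3′ end, respecting strand. By read length, compare matches to the adapter's first three bases with chance. If they are enriched, particularly in short reads, exclude all matching reads from the positives. This also removes roughly 1–2% of genuine cuts, so exclude matching background sites too, or the model will learn a false avoidance.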